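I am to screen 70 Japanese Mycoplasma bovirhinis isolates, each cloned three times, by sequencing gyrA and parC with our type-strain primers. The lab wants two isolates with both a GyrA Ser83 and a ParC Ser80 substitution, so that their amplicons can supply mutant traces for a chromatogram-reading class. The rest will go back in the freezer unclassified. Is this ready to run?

Mixed cultures are the obvious worry for teaching traces, but three rounds of cloning deal with that.

What gives me more pause is using one strain's primers on a field collection. A narrowly matched probe stays silent about relatives of its target, and silence is easily taken for absence. In this species, most Japanese isolates surveyed have the divergent homolog parC′, which often carries the only Ser80 change. My primers would let those mutants pass as wild type. To predict fluoroquinolone susceptibility across the collection, I would need separate reactions for all three genes.

But I am drawing no conclusion from a wild-type read. I may well pass over parC′ mutants, and that cannot make a substitution that I do see any less real. The class needs just two good examples from ordinary parC.

I'll run the two reactions as planned, choose two isolates with unambiguous peaks at both altered codons, and save their amplicons.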